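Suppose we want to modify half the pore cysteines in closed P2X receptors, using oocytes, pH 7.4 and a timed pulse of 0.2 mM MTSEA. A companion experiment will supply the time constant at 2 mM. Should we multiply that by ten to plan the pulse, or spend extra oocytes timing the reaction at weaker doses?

Scaling down from one strong stimulus presumes that the response has not levelled off. If it has, a large reduction costs little. Campylobacter with partly defective flagella can still clump and settle normally in saline, possibly because adhesion there is more than sufficient.

Should 2 mM also be more than sufficient, the diluted reagent would outrun our prediction, and the pulse would modify far more than half.

Spend the oocytes. Millimolar MTSEA nearly saturates one TRPV1 site, apparently because cysteine exposure is slow, so tenfold less active reagent merely doubles τ. Whether P2X behaves similarly needs testing. Measure at 2, 0.5 and 0.1 mM, repeating the series if pH changes, since extra thiolate need not add speed. Fit τ against 1/C with an unconstrained intercept, and pulse for 0.69 times the fitted τ at 0.2 mM.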